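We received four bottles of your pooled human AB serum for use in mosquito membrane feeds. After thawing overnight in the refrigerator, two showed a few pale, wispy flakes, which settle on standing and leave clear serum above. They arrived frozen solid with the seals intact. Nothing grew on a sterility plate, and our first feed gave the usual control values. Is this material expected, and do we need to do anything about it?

Yes, this is expected, and you can carry on using all four bottles. Pale, wispy flakes are usually fibrin or other proteins and lipoproteins that come out of solution during freezing and cold thawing, and the amount often varies between bottles. Clear serum above them, a negative sterility plate and normal control values give no reason to suspect contamination or loss of performance.

You don't need to remove the flakes, although they can catch in fine tips or narrow feeder necks. Some may dissolve with brief warming to 37°C and gentle swirling. For the rest, let them settle and draw off the clear serum, or centrifuge in sterile tubes at about 400 × g for five minutes. If your protocol calls for filtration, spin first, as the flakes clog membranes quickly.

While the bottles are thawed, divide the serum into single-use aliquots and store them at -20°C or below, preferably -80°C for long periods. Swirl occasionally during future thaws, and avoid repeated freezing or long spells in the water bath, which increase precipitation. Heat inactivation can also produce more flakes, so a few afterwards are normal.

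If a bottle ever develops an unusual smell or increasing cloudiness that doesn't settle, set it aside and send us the lot number and a photograph.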